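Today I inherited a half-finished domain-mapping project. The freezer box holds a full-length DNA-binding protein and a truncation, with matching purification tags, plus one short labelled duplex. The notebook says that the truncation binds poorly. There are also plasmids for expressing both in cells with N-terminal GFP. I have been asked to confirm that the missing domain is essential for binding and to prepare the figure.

My first instinct is that matching tags cancel. But suppose the protein touches DNA in two places, and the tag covers one. Full-length protein would manage, the truncation would fail, and I would blame it all on the deletion. Checking the tag on full-length protein would falsely reassure me.

So I need both proteins cleaved and cleaned of tag, protease and uncut material. I also need more probes, since short DNA may leave no room for the domain's contribution to show. I'll order 20, 40 and 60 bp with equal GC content and use about 1 nM in one buffer.

At every length I'll work out truncated KD over full-length KD, before and after cleavage. If those ratios disagree beyond replicate scatter, I'll believe the untagged one. I don't know how common this problem is, but that will tell me whether I have it.

The cell work needs a C-terminal GFP pair too, as equal expression and localization would not rule out interference. "Essential" stays out of my legend unless binding vanishes in every arrangement.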